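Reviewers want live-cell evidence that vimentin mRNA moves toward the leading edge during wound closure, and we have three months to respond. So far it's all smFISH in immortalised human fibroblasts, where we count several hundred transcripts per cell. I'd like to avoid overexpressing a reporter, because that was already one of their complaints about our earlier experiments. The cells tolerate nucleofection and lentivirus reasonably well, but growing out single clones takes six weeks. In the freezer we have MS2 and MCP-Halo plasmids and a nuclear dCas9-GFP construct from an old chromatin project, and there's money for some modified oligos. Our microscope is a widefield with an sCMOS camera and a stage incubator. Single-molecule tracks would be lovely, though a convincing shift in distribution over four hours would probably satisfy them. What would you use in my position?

I'd spend the oligo money on molecular beacons against endogenous vimentin mRNA and aim for the distribution shift. They need no overexpression or clones, and several hundred transcripts gives you a reasonable chance on a widefield in such flat cells. Leave the dCas9-GFP in the freezer. A single U6 guide cassette can leave too much of the protein unloaded to show even an abundant mRNA, so you'd probably need three to six cassettes on one plasmid and ideally inducible dCas9, plus a PAM-supplying oligo and a lot of validation.

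Order four to six beacons with nuclease-resistant 2'-O-methyl backbones and a bright red or far-red dye, plus a scrambled control. Choose accessible sites, avoiding known localisation elements. Nucleofect the pool at roughly 0.2 to 1 µM, titrating for contrast, and plate densely into removable wound inserts on fibronectin-coated glass. Start as soon as the cells have spread into a monolayer, because background rises with time. Beacons tend to collect in nuclei, so mask those, and use biotinylated versions bound to NeutrAvidin if it is severe.

Image every five to ten minutes for four hours at low power. Measure the fraction of cytoplasmic signal in the front third of each cell, normalised to a volume marker so that changes in thickness don't masquerade as transport. Aim for about 30 edge cells across three experiments, with cells far from the wound for comparison. Show that vimentin siRNA removes the signal, and that beacons leave migration and the smFISH pattern unchanged.

Since beacon specificity is the main risk, start building an MS2 knock-in now as insurance. Insert 24 loops into the VIM 3' UTR using Cas9 RNP and a selectable donor, keep the cells as a pool, and add low levels of lentiviral MCP-Halo. Skipping clones makes eight weeks or so plausible, and this is also your better route to single-molecule tracks. Validate it with MS2 and vimentin smFISH.

If the beacons haven't passed the siRNA test by week four, put everything into the knock-in.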